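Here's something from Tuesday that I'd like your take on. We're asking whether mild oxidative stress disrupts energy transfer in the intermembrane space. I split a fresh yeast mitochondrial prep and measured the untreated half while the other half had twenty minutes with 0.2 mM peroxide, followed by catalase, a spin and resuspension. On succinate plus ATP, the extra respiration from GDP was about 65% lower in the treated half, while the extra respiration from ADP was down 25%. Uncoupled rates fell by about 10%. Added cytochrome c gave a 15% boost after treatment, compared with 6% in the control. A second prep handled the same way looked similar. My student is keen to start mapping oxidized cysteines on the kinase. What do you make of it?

I'd hold off on the cysteines, because run order could explain much of this. Fresh yeast mitochondria can give a large GDP response in the first trace, then settle at a much smaller one within half an hour without any treatment. Your control went first both times, and including that trace could produce an apparent loss as big as yours. This may vary with strain and GDP concentration, so check whether any later control traces already resemble the treated ones.

Handling could also contribute. Only the treated half had the wait, catalase, spin and resuspension. The larger cytochrome c boost suggests outer membrane damage, which could let the kinase escape and be discarded with the supernatant. The spin could also wash away adhering cytosolic kinase. Either would hit GDP harder than ADP while largely sparing uncoupled respiration.

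Next time, record an untreated GDP trace first and report it separately, since alternating cannot cancel a one-time drop. Starting 15 to 30 minutes later, repeat until two consecutive responses agree. Then split the prep into peroxide and sham portions, giving both the same twenty minutes, catalase, spin and gentle resuspension. Measure them in alternating order, with an unhandled portion at the end to confirm the plateau held. If material allows, include peroxide destroyed with catalase beforehand. Remeasure protein after resuspension, and compare the ratio of GDP to ADP increments with cytochrome c present, ideally across three preps.

Keep the supernatants too. Assay kinase activity in them and in detergent-lysed pellets, using ATP and dTDP in a pyruvate kinase/lactate dehydrogenase assay with antimycin to block NADH oxidation. Blot for Ynk1 if you can, alongside a soluble intermembrane space marker such as cytochrome b2.

If the sham loses as much GDP response, it's run order or handling, and you can simply quench with catalase, omit the spin and compare on the plateau. If peroxide moves activity into the supernatant but the total is conserved, it's causing leakage, which is relevant to your question but gives no reason to map the kinase. If pellet activity is normal despite a weaker GDP response than the sham's, titrate ADP at low concentrations, since impaired nucleotide transport could be partly hidden by a saturating dose.

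If total kinase activity falls relative to the sham while the protein remains, your student has a good case, especially if 5 mM DTT restores activity in the lysate. Freeze some pellets from this run after blocking free thiols with N-ethylmaleimide, so the samples for mapping are ready.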